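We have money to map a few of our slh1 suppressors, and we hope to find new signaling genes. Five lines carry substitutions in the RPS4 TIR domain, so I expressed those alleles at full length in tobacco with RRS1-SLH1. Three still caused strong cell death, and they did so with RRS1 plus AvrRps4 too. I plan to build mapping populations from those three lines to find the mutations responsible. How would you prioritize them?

Before you pay for mapping, test those three substitutions in the isolated TIR domain, or you may spend months rediscovering RPS4. An overexpressed receptor pair can cause death despite a TIR defect, and a second trigger can miss the same defect.

Put each change into RPS4 residues 1–250 with a C-terminal GFP tag. Infiltrate tobacco without partner or effector, placing the wild-type fragment and GFP alone on every leaf. Score at about three days, and immunoblot both fragment and full-length samples taken before collapse.

If a fragment accumulates normally but repeatedly gives less death, classify that allele as impaired, despite its full-length result, and put its mapping on hold. Lines whose variants work in both formats get priority.

The fragment might flag changes that the plant tolerates, and evidence on this is thin, so confirm your choices genetically. Cross each line to an rrs1 knockout and to an rrs1 rps4 double knockout. Stunted, defense-expressing progeny from the first cross and healthy progeny from the second identify RPS4 as the cause. Spend the budget on lines that RPS4 does not explain.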